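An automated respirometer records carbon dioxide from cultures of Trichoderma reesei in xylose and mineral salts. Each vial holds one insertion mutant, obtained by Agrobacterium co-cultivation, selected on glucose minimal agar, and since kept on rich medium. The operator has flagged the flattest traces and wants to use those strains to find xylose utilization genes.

Test the flagged strains for auxotrophy before assigning xylose defects.

**Why is the earlier glucose selection insufficient?**

Deficient mutants can survive it, perhaps nourished by bacteria or untransformed hyphae. Choosing flat traces then concentrates them.

**Which comparison separates the explanations?**

Grow bacteria-free, single-spore isolates and the parent separately on rich, glucose minimal and xylose minimal media, using equal numbers of washed spores.

**How is it interpreted?**

Failure only on xylose suggests a utilization defect. Growth only on rich medium suggests auxotrophy, so check whether individual nutrients restore growth and respiration.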